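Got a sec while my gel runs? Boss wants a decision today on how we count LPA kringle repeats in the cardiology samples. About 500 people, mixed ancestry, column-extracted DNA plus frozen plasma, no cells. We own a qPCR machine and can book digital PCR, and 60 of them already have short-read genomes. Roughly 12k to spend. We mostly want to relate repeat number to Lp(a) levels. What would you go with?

Go with digital PCR for KIV-2 on all 500, duplexed with a two-copy reference such as RPP30. It suits column DNA and handles counts in the dozens much better than qPCR. I'd allow roughly 5 to 7k including repeats, but get a quote today.

Use a published assay that avoids common KIV-2 variants, and digest with an enzyme that separates the repeats without cutting either amplicon. Titrate the input, starting around 2 to 5 ng, so the target doesn't saturate. Pilot on the 60 with genomes and compare against KIV-2 read depth before committing the rest. If booking falls through, triplicate qPCR with shared calibrators will do for ranking people.

Tell your boss that this gives the sum of both alleles, so 15 plus 35 looks like 25 plus 25, although the first usually means higher Lp(a). Spend what's left on measuring Lp(a) in nmol/L with an assay minimally affected by isoform size, if that's not already done, then on apo(a) Western blots for a subset of the plasma to size the expressed isoforms. Pulsed-field gels and optical mapping need longer DNA than you have.

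In the analysis, log-transform Lp(a), adjust for ancestry and check the slopes within groups, because the same repeat number goes with different levels in different populations.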